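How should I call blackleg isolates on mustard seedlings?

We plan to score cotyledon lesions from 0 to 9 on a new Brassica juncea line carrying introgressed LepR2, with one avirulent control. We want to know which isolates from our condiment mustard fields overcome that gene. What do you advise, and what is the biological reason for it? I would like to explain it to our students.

Retest high scorers side by side on your mustard, Topas LepR2 canola and susceptible Topas DH16516. Some canola backgrounds weaken LepR2 enough that avirulent isolates sometimes look virulent. This varies by isolate, so one control cannot exclude it. The mechanism is unknown, and differences in signalling partners are only a possibility. Whether your mustard does this needs checking with several avirulent isolates and a virulent one.

At 14 days, repeat with fresh inoculum unless DH16516 exceeds 8. Then call virulence only where Topas LepR2, which responds strongly, is fully diseased.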